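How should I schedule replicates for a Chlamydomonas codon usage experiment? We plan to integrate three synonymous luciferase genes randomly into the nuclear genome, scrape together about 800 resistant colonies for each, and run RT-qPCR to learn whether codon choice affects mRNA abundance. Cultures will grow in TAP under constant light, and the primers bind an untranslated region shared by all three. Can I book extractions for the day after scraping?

Best answer: Recoding usually raises worries about primer efficiency, but your amplicon is identical throughout.

Your calendar depends more on the fact that you are averaging individuals chosen for one trait while measuring another. If few contribute any signal, the average sinks toward background, and different groups look alike however often you repeat them.

Resistant Chlamydomonas colonies are often mostly non-expressers. RT-qPCR on such pools can miss differences that luciferase detects, probably through this dilution, so you could wrongly decide that codons affect only translation. The warning rests on one study and other labs' results are mixed, so check your own fraction expressing.

Allow three days to grow about 160 random colonies per construct in 96-well plates. Read luciferase, subtract the untransformed parent's signal, and divide by chlorophyll fluorescence. If most clones of every construct express, scraping may be fine. If few do, leave time to expand and retest the top five per construct, pool equal cell numbers, and report a comparison of top expressers with the fraction expressing alongside. Each pool is one biological sample, so schedule independent transformations as replicates, and book each extraction after its retest.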